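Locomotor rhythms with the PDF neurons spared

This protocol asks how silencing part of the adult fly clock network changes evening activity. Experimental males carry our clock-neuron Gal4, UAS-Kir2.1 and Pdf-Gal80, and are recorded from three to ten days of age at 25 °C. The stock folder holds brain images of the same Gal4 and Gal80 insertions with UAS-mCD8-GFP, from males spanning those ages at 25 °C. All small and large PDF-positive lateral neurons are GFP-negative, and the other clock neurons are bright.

1. Match your cross to the images in the folder. A Gal80 line can leave Gal4 partly active in the very cells it is named for, if it supplies too little repressor for that driver. This is a concern when protection is assumed from the name or from another driver. Here the spared cells are reporter-negative with the actual driver, at the recording age and temperature, so use Pdf-Gal80 as planned. There is no reason to seek a line made from a co-expressed gene.

2. Set up the cross with those insertions at the same copy numbers, because that preserves the balance of Gal80 and Gal4 seen in the images.

3. Raise parental controls and flies lacking Gal80 alongside. The former reveal insertion effects, and the latter show what silencing the full pattern does.

4. Load age-matched males into monitors, mixing genotypes across positions so that lighting differences do not track genotype.

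5. Compare evening activity across genotypes, treating the PDF neurons as spared and the remaining Gal4 cells as the manipulated population.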